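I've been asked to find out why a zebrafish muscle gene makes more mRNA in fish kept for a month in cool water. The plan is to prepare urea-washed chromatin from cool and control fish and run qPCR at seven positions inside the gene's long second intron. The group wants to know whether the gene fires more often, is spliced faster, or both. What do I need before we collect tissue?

I need total RNA from the same harvest, assayed at all seven positions. Chromatin can lack the slope expected from faster splicing, making a change look like initiation alone. Nobody has established whether fish introns do this, so I'll collect both fractions.

My first plot will be the control's total RNA, calibrated against genomic DNA. A decline toward the 3' end means lariat degradation outruns elongation. With those speeds unchanged, a rising cool/control total RNA ratio then means slower splicing. A level or climbing control means I must allow for nascent and lariat gradients cancelling.

Next I'll fit both ratio profiles using S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. Here x is position, L intron length, F initiation, v elongation speed, ks splicing rate and kd lariat degradation speed. The lariat fraction f is 1 in total RNA, with one fitted chromatin value for both temperatures. I'll constrain v by polymerase profiling and compare chromatin f = 0, free f and changing kd.

I'll claim altered splicing if the fits agree in direction with the change in spliced/unspliced ratio divided by the change in mRNA half-life.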